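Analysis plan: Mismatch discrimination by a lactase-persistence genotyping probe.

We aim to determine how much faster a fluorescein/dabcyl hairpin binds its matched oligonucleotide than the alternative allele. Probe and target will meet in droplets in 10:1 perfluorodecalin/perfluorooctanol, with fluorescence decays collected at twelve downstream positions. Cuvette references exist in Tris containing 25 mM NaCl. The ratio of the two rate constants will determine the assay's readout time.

All aqueous streams will contain 150 mM NaCl, and references will be recorded afresh. Retaining 25 mM could distort the hairpin decay in this carrier, however insensitive to salt it is in cuvettes, and so bias both rates.

Before fitting kinetics, we will require equilibrated probe and both duplexes to reproduce their cuvette lifetimes and amplitudes at early, middle and late positions. Because support for 150 mM is limited to one construct, any disagreement will prompt an upward salt titration in both formats, followed if necessary by a better-passivating surfactant and revalidation.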